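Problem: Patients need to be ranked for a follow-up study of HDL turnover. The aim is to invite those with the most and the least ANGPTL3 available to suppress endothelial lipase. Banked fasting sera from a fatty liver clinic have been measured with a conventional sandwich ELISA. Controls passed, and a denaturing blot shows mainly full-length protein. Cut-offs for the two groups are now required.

Most analysts would take the top and bottom ELISA quartiles. However, only trimers appear to inhibit the lipase, and serum, unlike recombinant standard, seems to contain mainly full-length monomer. Two-epitope assays count both, overstating trimers more than twofold, and denaturing blots cannot separate them. Rankings will be wrong wherever the trimer share differs enough between patients.

Remedy:

1. Use one N-terminal monoclonal twice, biotinylated for capture and labelled for detection. A monomer cannot bind both.
2. Calibrate with wild-type trimer confirmed by mass photometry.
3. Assay Superdex 200 fractions of pooled serum, expecting a single early peak. A wild-type spike should increase it, whereas monomeric L124A should mainly increase the later peak in the total assay. Confirm monomer by immunoprecipitation and blue native PAGE.
4. Check purified ANGPTL3/8, and correct for cross-reactivity or replace the clone.
5. Set quartiles on trimer concentration, also recording total, their ratio and ANGPTL3/8.

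Total may track trimer in healthy people, but evidence is slight, so measure the ratio in these patients. The ranking does not establish percentage inhibition.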